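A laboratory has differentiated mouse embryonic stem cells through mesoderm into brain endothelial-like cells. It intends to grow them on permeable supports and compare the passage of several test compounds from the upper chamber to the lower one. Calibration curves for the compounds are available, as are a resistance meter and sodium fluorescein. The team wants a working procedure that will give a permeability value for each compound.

**1. How should the cultures be set up?**

Coat 12-well PET inserts (1 µm pores) with 80 µg/mL collagen IV and 20 µg/mL fibronectin. Although brain endothelium secretes laminin-511, that coating gives only about half the resistance.

On day 0, seed strained cells at 1 × 10⁶/cm² in mouse brain endothelial medium with 5% serum, 5 ng/mL bFGF and 10 µM retinoic acid. Below, use equal parts endothelial and astrocyte-conditioned media with bFGF, retinoic acid and 1.4 µM hydrocortisone, adding 10 µM Y-27632 at seeding.

**2. When should transport be measured, and why?**

Reserve day 7 or 8, with analysis afterwards. This is the most important decision. Many human models peak at two days, but these cells tighten over a week, and early leakage inflates permeability and hides differences.

Change the medium daily and maintain retinoic acid, without which the barrier stays weak. Track transendothelial electrical resistance as TEER = (resistance − blank resistance) × area. Expect roughly 140 Ω·cm² on day 3 and 350–400 by day 7, so keep batches that start low. Let the plateau fix the date within days 5–10, and use inserts reading at least 300 Ω·cm².

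**3. How are the values calculated and checked?**

Add compound above, sample below over time, and repeat with coated, cell-free inserts. Calculate Papp = (dQ/dt)/(A × C₀) from the accumulation rate, membrane area and donor concentration. Remove the filter's contribution with 1/Pe = 1/Papp − 1/Pblank. Fluorescein Pe should be near 2 × 10⁻⁵ cm/min. Include a non-transported control matched in size to the cargo.

These expectations rest on one line in one laboratory. For a new line, run a TEER time course first, also trying laminin-211. Verify the 300 Ω·cm² cutoff for anything smaller than antibodies. The cells are partly epithelial in character, so confirm rankings in vivo, and do not apply this schedule to human, primary or immortalized cells.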